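Electroporation is meant to drive RNA into tiny membrane vesicles with an electric pulse. When the vesicles are held on beads, though, the beads pick up RNA too, and some survives cleanup. Pulsed and unpulsed samples then both look loaded, and the real difference is obscured.

Chemists extracting lead with DNA-coated beads face something similar. In dilute buffer, the support and DNA backbone grab metals whatever the sequence, so good recovery flatters the design. In each case, material brought in to carry something turns out to be a collector.

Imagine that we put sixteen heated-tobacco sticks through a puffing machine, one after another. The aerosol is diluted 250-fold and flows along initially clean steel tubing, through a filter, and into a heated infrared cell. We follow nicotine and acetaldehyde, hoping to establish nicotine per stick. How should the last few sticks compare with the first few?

Notice that a small amount of material must travel past a great deal of solid, and that many faint attractions can amount to a firm grip. Nicotine is our RNA or lead, and the plumbing is our beads. Those experiments count what stays behind, so they read high. We count what gets through, so we risk reading low.

You might hope that the first sticks would fill the sites, as carrier RNA does on beads. Here the comparison breaks down. With heated tobacco, later peaks can be smaller and increasingly delayed, probably because each stick lays down more absorbent condensate. You couldn't deduce that from the beads, or even from cigarettes, which may read steadily.

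So believe the opening sticks, while nicotine still arrives alongside acetaldehyde. The onset needs measuring on each rig, so plot yield and delay for all sixteen, and cut off before either changes. Three or four sticks is a starting estimate. Clean the tubing, change the filter, confirm that the original response returns, and build your average from several short runs.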